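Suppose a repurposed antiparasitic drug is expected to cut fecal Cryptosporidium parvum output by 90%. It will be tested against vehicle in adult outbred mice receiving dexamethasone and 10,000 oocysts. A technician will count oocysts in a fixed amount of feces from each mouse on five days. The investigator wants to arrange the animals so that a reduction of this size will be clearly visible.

Begin with a simplified model in which a fraction p of mice shed, averaging c counted oocysts, and the rest give zero. If the drug divides c by ten, the expected difference between arms in log(mean + 1) is

Δ = p[log(c + 1) − log(c/10 + 1)].

The required sample size is proportional to variance/Δ².

Housing can alter both p and c. Plan on p near 0.9 in fours and 0.6 alone. At equal variance, that change alone multiplies the animals needed by (0.9/0.6)², or 2.25. Isolation can also lower output by roughly an order of magnitude, shrinking Δ further as counts approach zero.

Grouping instead costs a factor of 1 + 3ρ, where ρ is the correlation between cagemates. An assumed ρ of 0.2 gives only 1.6.

Therefore, house four per cage and collect pellets directly from marked individuals. Randomize cages, inflate the sample size over several plausible correlations, retain nonshedders, and fit a random cage effect. These planning values have narrow support, so estimate shedding and variance in identically housed pilot controls.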